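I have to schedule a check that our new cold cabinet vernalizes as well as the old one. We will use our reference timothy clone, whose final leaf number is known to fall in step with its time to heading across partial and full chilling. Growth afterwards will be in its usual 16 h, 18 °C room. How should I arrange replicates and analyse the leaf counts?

I would be inferring equal treatment from equal readings, which is unsafe whenever the reading is insensitive to the treatment. Much timothy is like that: cold speeds or permits heading while leaf number hardly changes, so accessions must be classified by heading and tiller type at a stated photoperiod. With such plants, a poor cabinet could pass.

That failure needs a count that is uncoupled from heading. In this clone, under these growing conditions, the two move together, so weaker vernalization will show up as extra leaves.

I will use the counts as usual. I will assign ramets at random to both cabinets and an unchilled control, bring them into warmth together, and repeat over three runs. Then I will compare cabinet means, treating each run as a block.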